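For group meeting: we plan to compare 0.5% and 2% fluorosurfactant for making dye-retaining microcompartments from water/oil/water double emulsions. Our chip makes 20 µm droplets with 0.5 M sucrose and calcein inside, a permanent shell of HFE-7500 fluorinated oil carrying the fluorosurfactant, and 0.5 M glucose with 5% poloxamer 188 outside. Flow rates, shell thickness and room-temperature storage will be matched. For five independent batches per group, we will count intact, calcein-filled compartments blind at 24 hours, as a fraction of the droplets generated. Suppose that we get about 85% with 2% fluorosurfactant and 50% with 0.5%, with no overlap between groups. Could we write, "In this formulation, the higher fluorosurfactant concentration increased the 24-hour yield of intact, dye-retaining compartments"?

Your count registers compartments that are still present and visibly hold calcein at 24 hours. Because the denominator is the droplets generated, those that burst and vanish still count as losses. The number combines early failure with later survival, which suits the word "yield."

Could something else look like an intact compartment? A ruptured double emulsion can leave an oil droplet, but calcein is highly charged and barely soluble in HFE-7500, so that remnant would lack a fluorescent aqueous core. Conversely, a shell could survive while losing its dye through surfactant-assisted transport, but it would then rightly fail your criterion. Such transport should also increase with fluorosurfactant, working against the advantage you describe. Partial leakage could go unnoticed, but you are not claiming that every dye molecule stays inside.

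Water can cross the oil, so osmotic stress deserves a thought. The two 0.5 M sugars roughly balance, and 5% poloxamer adds only about 6 mM of polymer. Nonideal behavior and the calcein may leave some mismatch, but a modest change in core volume would relieve it, and both groups face the same conditions. The dense oil may also push the cores off center and thin the shells locally. With shell thickness and storage matched, better resistance to that thinning would be a real benefit of the fluorosurfactant. Likewise, any interplay with poloxamer at the outer interface is covered by "in this formulation." Since the shell is permanent, you are counting the same kind of object in both groups.

Finally, blind counting guards against scoring bias, and a gap of about 35 percentage points, with no overlap across five independent batches per group, would be hard to attribute to batch variation. With those results, yes, you could write the sentence exactly as it stands.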